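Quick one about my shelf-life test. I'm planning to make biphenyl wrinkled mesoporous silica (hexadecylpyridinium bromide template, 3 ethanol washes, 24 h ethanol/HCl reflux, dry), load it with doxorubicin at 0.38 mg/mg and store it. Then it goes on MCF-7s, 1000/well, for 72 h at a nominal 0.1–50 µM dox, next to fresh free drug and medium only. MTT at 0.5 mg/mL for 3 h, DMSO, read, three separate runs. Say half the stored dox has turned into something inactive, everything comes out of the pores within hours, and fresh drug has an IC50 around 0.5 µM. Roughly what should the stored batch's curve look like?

Let's start with what the cells receive. Each nominal 1 µM of stored doxorubicin supplies 0.5 µM of active drug. Release takes a few hours out of 72, so we lose little exposure time, and our nominal range becomes 0.05–25 µM active.

Could the carrier add enough toxicity to hide that loss? At 1 µM we have about 0.55 µg/mL of drug, which brings roughly 1.5 µg/mL of silica, well below the tens to hundreds of µg/mL where such particles usually begin to matter. Leftover hexadecylpyridinium is more potent, harming cells at around low micromolar levels. But even if 1% by weight survived the acid reflux, we would have only about 0.04 µM near the midpoint. We would need something like ten times that or more to move the curve much, which is unlikely after this extraction. At the top dose, roughly 75 µg/mL of carrier could contribute, but 25 µM active drug has already taken us close to the floor.

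Could the readout saturate? With a doubling time of roughly 30 hours, 1000 cells become perhaps 5000–10,000, so the controls should remain below confluence and within the useful MTT range. That should not distort either curve.

So we expect a sigmoid of about the same shape as the fresh drug's, shifted twofold to the right, or 0.3 log units, with a nominal IC50 near 1 µM. Assuming a Hill slope near one and a low floor, we would see roughly 90% of control signal at 0.1 µM, 65–70% at 0.5 µM, 50% at 1 µM and 10% at 10 µM. The two curves should converge on much the same plateau at the highest doses, so the storage loss will show best between about 0.3 and 3 µM.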